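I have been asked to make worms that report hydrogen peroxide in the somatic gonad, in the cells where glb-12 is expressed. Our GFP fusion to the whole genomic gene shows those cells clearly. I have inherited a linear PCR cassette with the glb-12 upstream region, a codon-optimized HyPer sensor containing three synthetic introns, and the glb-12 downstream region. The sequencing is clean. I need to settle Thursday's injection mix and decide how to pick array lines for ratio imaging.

What did our reporter have that this cassette lacks? It had the native introns, and the glb-12 flanks drive somatic gonad expression only when those are present. Synthetic introns help expression generally but won't substitute, so I could end up with marker-positive worms and nothing to measure.

I needn't reclone. I'll amplify three short products from genomic DNA, covering intron 1, introns 2 and 3 together, and intron 4, and purify them. Each goes in at 2–6 ng/µL, with the sensor at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. If I add carrier, the fragments count toward total DNA.

Presumably everything joins into one array, bringing intronic enhancers near the promoter. That mechanism is unproven, and the responsible intron is unknown, so I'll keep all three products.

Since the benefit hasn't been quantified, I'll also make lines without fragments. I'll image at least ten animals from several lines against those and our genomic reporter, scoring the somatic gonad itself. Arrays are mosaic, so I'll take ratios only from animals with clear signal there.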